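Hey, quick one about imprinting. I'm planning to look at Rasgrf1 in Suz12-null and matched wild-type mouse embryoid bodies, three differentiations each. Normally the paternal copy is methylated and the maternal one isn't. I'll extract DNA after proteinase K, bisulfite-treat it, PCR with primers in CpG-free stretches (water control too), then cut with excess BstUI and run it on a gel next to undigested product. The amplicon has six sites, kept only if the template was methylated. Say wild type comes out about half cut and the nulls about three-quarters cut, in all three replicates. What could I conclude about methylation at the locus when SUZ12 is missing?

The first thing I'd weigh is amplification bias. After bisulfite treatment, methylated and unmethylated copies have different sequences, and one can amplify better even with CpG-free primers. However, your wild type should be half methylated and comes out half cut, which argues against much net bias. The same preference would also apply to both genotypes, so it could stretch or compress a difference but wouldn't create one.

Incomplete conversion could also preserve BstUI's CGCG sites and mimic methylation. To explain your result, though, about half of the normally unmethylated molecules would need to retain a site, in every null sample and in none of the wild types. That is unlikely with proteinase K-treated DNA converted side by side. Scattered failures contribute little, because both cytosines in a site must survive.

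The remaining question is the history of the cells. Imprints can drift in cultured ES cells, and three differentiations of one line would all inherit any change. Matching the lines reduces that concern, and it wouldn't make the measured difference wrong, but you'd want a rescue or an independent null line before saying that SUZ12 loss caused it.

So I'd conclude that methylation at this part of Rasgrf1 is increased in your Suz12-null embryoid bodies, with roughly three-quarters of molecules carrying at least one methylated BstUI site, against half in wild type. Since the paternal copy should already be methylated, the likeliest reading is a gain on roughly half of the maternal copies, consistent with SUZ12 helping, directly or indirectly, to keep that allele unmethylated. One retained site is enough to cut a molecule, so the gain needn't be dense. Bisulfite sequencing would show its extent and, if you have a parental SNP, confirm the allele.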